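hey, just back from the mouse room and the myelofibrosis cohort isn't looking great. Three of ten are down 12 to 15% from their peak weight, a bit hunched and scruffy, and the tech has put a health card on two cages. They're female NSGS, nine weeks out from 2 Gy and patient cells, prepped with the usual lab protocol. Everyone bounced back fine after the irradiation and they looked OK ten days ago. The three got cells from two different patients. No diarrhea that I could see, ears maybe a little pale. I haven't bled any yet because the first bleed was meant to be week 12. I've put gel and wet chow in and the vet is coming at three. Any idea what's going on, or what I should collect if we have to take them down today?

My first bet is graft-versus-host disease from patient T cells, which fits the timing and can happen without diarrhea. Check whether the usual protocol includes CD3 depletion or OKT3, since even CD34 selection lets some through. Next is the macrophage activation syndrome that engrafted NSGS mice develop, particularly with those pale ears. Myelofibrosis itself is less likely this early, and ask the vet about infection if the sick mice share cages.

Bleed today, including a couple of healthy ones, for a blood count, smear and flow for mouse CD45 and human CD45, CD3 and CD33. Abundant T cells point to GVHD. Anemia with high reticulocytes, human myeloid cells and few T cells favors macrophage activation.

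If they come down, take cardiac blood for counts and plasma, and weigh the spleen. Keep one femur, both tibias and half the spleen for flow and viable freezing. Fix the other femur, sternum, remaining spleen, liver, lung, skin and gut in formalin for H&E, with reticulin on bone. Make a marrow smear for hemophagocytosis, and take any cultures before fixing.

Weigh the rest daily, and don't hold the sick ones for week 12. If it's T cells, discuss OKT3 for the others with the vet, and deplete CD3 next time. If it's macrophages, plan an earlier endpoint or use NSG.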